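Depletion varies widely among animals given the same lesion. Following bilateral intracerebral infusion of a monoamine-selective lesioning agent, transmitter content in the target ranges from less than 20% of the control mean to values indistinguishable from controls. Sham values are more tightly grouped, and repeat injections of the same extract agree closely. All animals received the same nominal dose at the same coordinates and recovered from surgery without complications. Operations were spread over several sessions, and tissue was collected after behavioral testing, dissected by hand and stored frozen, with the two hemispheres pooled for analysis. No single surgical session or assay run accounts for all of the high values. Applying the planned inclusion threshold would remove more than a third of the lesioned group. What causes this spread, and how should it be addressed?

The likeliest cause is variable toxin delivery. Tight sham values and reproducible injections argue against the assay. In order of likelihood, consider these:

1. Infusions sometimes miss, block or reflux. With hemispheres pooled, one failed side gives roughly 60% of control. Check flow before and after each site, infuse at about 0.1 to 0.2 µL/min, wait five minutes before withdrawal, and confirm coordinates with dye.

2. Dissection includes unlesioned tissue, which raises lesion values while barely affecting shams. See whether heavier samples show less depletion, and switch to punches from matrix-cut slices.

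3. The toxin oxidizes during sessions. Look for poorer depletion later in each day's order. Use fresh aliquots in 0.1% ascorbate, kept cold and dark.

4. Terminals recover unevenly. After local 5,7-DHT in rat cortex, serotonin can return partly or fully by about three months, depending on region. Check depletion against survival time, and keep that interval short and fixed. If testing takes months, verify depletion in separate lesions and shams collected at the decisive behavioral stage.

Start with sample weights and surgical records. Then run a small pilot, assaying hemispheres separately at two weeks and staining a few brains to distinguish misplaced lesions from small ones. If they are well placed but small, add infusion sites before raising the dose, which costs selectivity.

For this cohort, apply the planned threshold and report the exclusions alongside an analysis of all animals. If these were cortical serotonin lesions assayed months later, lead with all animals, since the threshold could discard good lesions that recovered. Plot behavior against depletion within the lesioned group as a secondary analysis, and size the next cohort to allow for failures.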